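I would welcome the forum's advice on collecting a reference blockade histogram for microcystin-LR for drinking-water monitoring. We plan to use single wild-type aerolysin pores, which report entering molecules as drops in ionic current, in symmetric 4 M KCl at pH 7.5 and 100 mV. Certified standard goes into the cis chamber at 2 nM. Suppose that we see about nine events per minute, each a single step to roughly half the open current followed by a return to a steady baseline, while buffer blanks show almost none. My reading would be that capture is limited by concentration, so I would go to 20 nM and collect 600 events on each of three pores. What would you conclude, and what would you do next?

Each entry in your histogram will be a current step, and it only belongs in a reference if a toxin molecule caused it. Let's check whether the arrival rate fits that.

Nine events per minute is 0.15 per second, which at 2 nM implies a capture constant near 8 × 10⁷ per molar per second. Diffusion to a perfectly absorbing mouth about a nanometre in radius gives roughly 10⁹. So your rate is physically possible, but requires nearly one arrival in ten to register. From general knowledge of aerolysin, small peptides usually need micromolar concentrations and are captured far less efficiently. Concentrated KCl could help, but for a bulky, weakly charged ring, these events are surprisingly frequent.

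What else could make them? Membrane instability fits poorly with uniform steps and a steady baseline. Spontaneous gating could give half closures, but should appear in the blanks. Those blanks, however, omit whatever accompanies the standard, often methanol. At this dilution I doubt the solvent is responsible, though it or something introduced during dilution remains possible, and would rise along with the toxin.

The count could also come apart from concentration if one molecule lodged in the pore and repeatedly shifted between blocking and nearly silent positions, or provoked gating. That would give clean steps and quiet blanks, yet 600 events might represent very few molecules. Independent captures make a different prediction, which is that the open waiting time falls tenfold when concentration rises tenfold. Using open time also prevents long blockades from disguising the response.

So I think your reading is plausible but unproven, and the move to 20 nM can test it. On the first pore, record a vehicle blank prepared through the same dilutions and matched to the higher dose, then compare 2 and 20 nM. If the vehicle is quiet and the rate rises to around ninety per minute of open time with unchanged blockade depth, collect your 600 events on each of three pores. Otherwise, hold off calling the histogram a microcystin reference.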